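Anyone short of DNA for a rapid nanopore sequencing library would assume that pipetting more extract must help. Yet more than 2 µl of extract in Qiagen EZ1 elution buffer reportedly inhibits the preparation, possibly because of its sodium azide. A smaller volume topped up with water is the safer choice.

Likewise, an overnight digestion seems ample for trimming chondroitin sulfate chains before mass spectrometry. But nucleic acids that purify alongside these sugars impede the trimming enzyme, so the expected product can be scarce unless a nuclease is used first. Each sample delivers both the wanted material and an obstacle to the next reaction.

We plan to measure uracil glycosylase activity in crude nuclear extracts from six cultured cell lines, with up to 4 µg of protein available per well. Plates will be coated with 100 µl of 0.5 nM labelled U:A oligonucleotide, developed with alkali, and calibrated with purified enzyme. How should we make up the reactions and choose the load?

These extracts also carry material that the calibrators lack, and any interference from it will grow with the amount pipetted. Our counterpart to the elution buffer and nucleic acids is probably DNA-binding protein, which can occupy the small supply of substrate and make an active line look inactive.

In plain buffer, expect little cleavage at low loads and increasing inhibition beyond about 0.5 µg. Capping the input therefore won't suffice, and digesting the offending proteins would endanger our enzyme. Give them other DNA to bind.

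1. Include 1 µg/ml herring sperm DNA, with 100 mM NaCl, in all samples and standards from the start.
2. Dilute each extract serially from 4 µg, and choose a load where calculated activity is proportional to protein.
3. Confirm that lesion-free substrate stays intact.
4. If activity per microgram drops with load, titrate competitor at the highest load. Use the lowest concentration that maximises cleavage without changing the standards.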